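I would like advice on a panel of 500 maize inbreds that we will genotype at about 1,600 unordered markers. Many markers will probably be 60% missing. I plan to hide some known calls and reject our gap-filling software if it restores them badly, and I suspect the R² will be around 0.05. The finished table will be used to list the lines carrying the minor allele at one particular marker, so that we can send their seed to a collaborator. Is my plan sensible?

Yes, it is. Poor recovery is a bad reason to reject an imputer when a very incomplete cereal marker matrix is feeding a trait prediction model, because prediction can improve even while individual calls are recovered badly. Your product, however, is a list of carriers. The genotypes themselves are the result, and a wrong call means sending the wrong seed. Masked-call recovery is the right test, and I would run it this way.

1. Decide with your collaborator how many false carriers the shipment can tolerate before you look at any scores.
2. At the marker of interest, hide a random tenth of the observed calls and save their values separately. Leave the existing gaps elsewhere as they are.
3. Run the software with the settings you intend to use. Repeat with each remaining tenth, so that every observed call is predicted once while hidden.
4. Calculate R² as the squared correlation between the hidden calls and their imputed values. Use the figure for this marker, since the median across the panel may not describe it.
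5. Apply your intended rule for declaring a carrier, and count both false carriers and missed carriers. Overall agreement can flatter the software, because always guessing the common allele is often correct.
6. If recovery is as low as you expect, reject the imputed calls and mark those lines as unknown. Do not substitute the marker mean, which gives every uncalled line the same value and identifies nobody.

Even if the same matrix later predicts yield well, that will not validate these calls. With an R² near 0.05, build the list from observed genotypes and run a targeted assay on any unknown lines you want to consider before shipping their seed.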